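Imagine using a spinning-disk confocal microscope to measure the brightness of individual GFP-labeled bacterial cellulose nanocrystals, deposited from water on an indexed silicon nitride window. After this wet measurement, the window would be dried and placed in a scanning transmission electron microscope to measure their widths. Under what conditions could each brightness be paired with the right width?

Let a crystal lie at position x in the wet image. After alignment, its dry position is x + d + e, where d is its movement and e is the localization and alignment error. Choosing the nearest crystal is dependable when d + e is small compared with the spacing between crystals, and the crystal remains separate.

Better alignment reduces only e. On TEM grids, these crystals move and tend to clump when dried from water, violating both conditions. Drying before either image would eliminate d, but it also removes much of the fluorescence. The preparation must therefore permit wet imaging and preserve positions afterward. A 1% gelatin deposit makes such matching possible on grids, although silicon nitride might alter both the movement and the benefit.

The quantity to compare is thus f = spots recovered in place and unclumped / spots mapped. Combine crystals at 0.002 mg/mL with an equal mass of either 2% gelatin or water. Warm both for 15 minutes at 45 °C, cool, and deposit on identical windows. Map around 20 spots each, dry, and calculate f. Select gelatin if its f is higher and widths are still measurable.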